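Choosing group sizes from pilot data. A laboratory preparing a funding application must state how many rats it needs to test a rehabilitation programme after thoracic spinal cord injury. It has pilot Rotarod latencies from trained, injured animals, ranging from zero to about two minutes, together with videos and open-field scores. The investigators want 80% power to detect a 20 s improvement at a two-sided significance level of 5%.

A power calculation is only as good as its standard deviation, so first establish what the zeros mean. A third to a half of trained rats may make no effort to hold on after injury, and the timer cannot distinguish them from rats that try and fail.

1. Before viewing the videos, define an attempt as a forepaw grasp with effort to stay on. Thoracic injury spares this ability.
2. Have two blinded raters classify every placement. Review zeros from rats that take weight-supported steps in the open field.
3. Keep latencies from attempts, including 0 s for inability. Leave non-attempts blank.
4. Average each rat's attempted trials at the endpoint. Calculate the mean m and standard deviation s across rats, and the fraction p with no attempts.
5. For a difference d, calculate n ≈ 16s²/d² participating rats per group. Enrol n/(1 − p), plus an allowance for other losses.
6. Write the same coding into the main protocol. Allow two rested retries, with checks for pain, illness and cage-lid grip, before declaring refusal.
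7. Commit to reporting refusals by group and week, and to a second analysis scoring them as zero, since refusal may reflect impairment. State whether the conclusions agree.

The classification matters most. If refusal is unrelated to ability, scoring it as zero reduces the difference to (1 − p)d and makes the variance (1 − p)s² + p(1 − p)m². Suppose m is 80 s, s is 20 s and p is one third. Step 5 gives 24 rats per group, whereas counting refusals as zeros demands well over 150. Deleting every zero is also wrong, because it discards the most disabled rats.

The grasp criterion has not been validated and does not apply with impaired forelimbs. Refusal rates may vary between laboratories, so use your own. Unless pilot participation is good, make open-field scoring the primary outcome and size the experiment for that.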